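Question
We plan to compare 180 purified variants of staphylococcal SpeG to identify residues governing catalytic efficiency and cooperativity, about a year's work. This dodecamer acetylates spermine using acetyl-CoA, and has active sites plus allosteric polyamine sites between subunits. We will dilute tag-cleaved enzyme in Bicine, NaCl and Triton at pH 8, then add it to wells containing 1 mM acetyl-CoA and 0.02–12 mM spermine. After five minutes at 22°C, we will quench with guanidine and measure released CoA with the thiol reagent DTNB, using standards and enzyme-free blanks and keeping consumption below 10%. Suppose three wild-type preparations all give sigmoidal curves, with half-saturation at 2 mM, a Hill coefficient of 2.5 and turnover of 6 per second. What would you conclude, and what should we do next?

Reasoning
Agreement among three preparations shows that the five-minute signal is reproducible. Whether it represents a steady rate depends on what happens before the quench.

The enzyme loses its tag, removing one possible disturbance to assembly. It is then diluted without polyamine and first meets spermine as the clock starts. Because the allosteric sites lie between subunits, spermine may have to rearrange the dodecamer, or rebuild it if dilution has separated it. If that takes minutes at low spermine and seconds at high spermine, the low wells spend more of the incubation inactive. The endpoint curve would be sigmoidal even with little steady-state cooperativity, and every preparation would agree. Nothing stated excludes this.

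In the well, positively charged spermine also meets negatively charged acetyl-CoA. Their association could lower free spermine and steepen the curve. However, producing a Hill coefficient near 2.5 this way would require nearly stoichiometric binding, which is unlikely with NaCl screening the charges. It is a poor candidate for the main cause.

Consumption below 10% limits depletion and product effects. Spontaneous CoA release is covered by matched enzyme-free blanks. Guanidine exposes any protein thiols to DTNB, but at catalytic enzyme concentrations these add only a small constant offset.

Slow activation or assembly therefore remains the serious risk. It matters especially for this screen, because a substitution that weakens an interface or delays activation could shift all three fitted values and be misassigned to catalysis or allosteric communication. True cooperativity is quite plausible, but 2 mM, 2.5 and 6 per second are so far apparent values.

Before starting the variants, run wild-type quenched time courses from about fifteen seconds to ten minutes, below, near and above half-saturation, comparing the planned start with enzyme preincubated in spermine and started with acetyl-CoA. Repeat across a tenfold enzyme range, keeping consumption low. If progress is linear from zero and rate per enzyme is independent of order and dilution, proceed unchanged. Otherwise, base the screen on steady slopes after preincubation at one fixed enzyme concentration.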